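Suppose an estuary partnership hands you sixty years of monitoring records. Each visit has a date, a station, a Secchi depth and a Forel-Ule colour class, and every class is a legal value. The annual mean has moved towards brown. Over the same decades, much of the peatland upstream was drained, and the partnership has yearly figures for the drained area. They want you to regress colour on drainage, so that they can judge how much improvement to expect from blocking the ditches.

Before you fit that regression, ask whether the early crews could have recorded brown at all. Their scale is two sets joined together: Forel, classes 1 to 11, and Ule, 12 to 21. With only the first aboard, peaty water goes down as 11 or less, or as a blank. When the second arrives, the mean rises, and your model blames the ditches. A range check passes every value.

So pull out the turbid visits, starting with Secchi depths of 2 m or less, and count each year's readings of 12 or more. Compare that with the year's number of turbid visits multiplied by the share of comparable visits reaching 12 in known full-scale years. If you expect dozens and find almost none, treat the year as probably capped, even if the logs mention no equipment change.

Drop those periods whole, and fit from the point where high classes appear consistently. Show the partnership how the drainage coefficient changes. If too few years survive, tell them that this colour record cannot support their forecast, and examine transparency instead.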